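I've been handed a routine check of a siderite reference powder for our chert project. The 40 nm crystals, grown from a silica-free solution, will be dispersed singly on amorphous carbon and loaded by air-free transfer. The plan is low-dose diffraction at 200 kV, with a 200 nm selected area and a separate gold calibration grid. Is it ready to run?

Oxidation is the first thing anyone would ask about with fine siderite, and the air-free transfer deals with it. I also notice that each crystal fills little of the aperture. If the surrounding material is crystalline, it can dominate the pattern and add spots through double diffraction. That happens with siderite inside our chert foils, where I would let the beam amorphize the more sensitive quartz before recording anything for indexing.

But this interference needs a second lattice, and these grids have none in the beam path. There is no quartz, the crystals lie apart, and amorphous carbon contributes only diffuse scattering. Extra exposure would have no host reflections to erase.

The plan can run as written. I'll calibrate, keep the dose low, and index spacings and angles from several crystals against siderite's 3.59, 2.79, 2.35 and 1.73 Å.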